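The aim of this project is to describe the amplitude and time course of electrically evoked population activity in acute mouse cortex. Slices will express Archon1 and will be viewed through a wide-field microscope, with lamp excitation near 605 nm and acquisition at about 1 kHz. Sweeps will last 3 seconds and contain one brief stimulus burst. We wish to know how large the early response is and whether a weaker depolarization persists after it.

Rationale. Dividing by prestimulus brightness assumes that the baseline holds still. In one such arrangement at least, Archon1 recordings decline by roughly 4–5% over 3 seconds, compared with 1–2% for ArcLightD, chi-VSFP and di-4-ANEPPS. Burst responses vary widely but average near 2%, so the decline can exceed the signal. Its size depends on the setup, and we will determine it directly instead of adopting photostability values from single cells under laser light.

Acquisition. For each stimulated sweep, we will acquire two sweeps with the stimulator off. Field, illumination and duration will be identical. One will serve as the reference and the other as the test, with those roles assigned in advance. We accept the added light exposure.

Drift reporting. For each region, starting brightness will be the mean of the first 50 frames of the reference, and final brightness the mean of the last 50. We will report the starting value, the absolute loss, and the loss as a percentage of the starting value.

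Correction. Each sweep will be divided by its own starting brightness. The response will be calculated frame by frame as 100 × (stimulated − reference).

Error estimate. We will calculate 100 × (test − reference) and pass it through the same filtering, averaging and measurement windows. Each early and late amplitude will be shown beside the corresponding remainder. This estimates correction error only, and excludes the effects of slow indicator decay and stimulus-related changes in tissue optics.

Interpretation. A flat late trace will be described as showing no resolved signal, because a small sustained depolarization could escape detection. When the remainder is much smaller than the feature being measured, we will retain the settings and apply the correction routinely. When it is similar or larger, we will withhold any voltage interpretation until the feature is confirmed by electrical recording.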